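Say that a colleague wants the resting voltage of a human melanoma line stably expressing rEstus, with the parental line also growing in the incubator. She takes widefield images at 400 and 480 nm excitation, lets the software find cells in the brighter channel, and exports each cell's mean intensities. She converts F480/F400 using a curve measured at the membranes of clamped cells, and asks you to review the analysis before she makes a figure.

The step to revisit is averaging over whole cells without examining the 400 nm images. Cells expressing this sensor can have internal spots that are bright at 400 nm yet hard to see at 480 nm. Where present, they reduce the ratio, and a curve made from membranes then returns voltages that are too depolarized. This hasn't been established for melanoma cells, so her line calls for a direct check.

1. She should image the expressing and parental lines identically, at 23 °C and pH 7.4, using 400/10 and 480/10 nm excitation and 525/50 nm emission. Of six pairs taken at 1 s per wavelength, she should average the last five, leaving the first for the ratio to stabilize.
2. With the channels side by side, she should draw a band around each expressing cell's edge, removing poorly localized stretches and any that cross a spot.
3. For both the band and the whole cell, she should calculate R = (F480 − background480)/(F400 − background400), keeping the pixels fixed between wavelengths. Even a small background error matters in the faint 400 nm channel.
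4. She should then compare the two ratios. If they agree, her whole-cell regions can stay. If the whole-cell values are lower, the band is the first remedy to try.
5. She should mask spots that appear only in the expressing line. If the parental cells have spots just as bright, she should also subtract autofluorescence.
6. She should measure clamped cells on that microscope with the chosen region, and fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. Voltages follow from V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], with readings near the plateaus marked as untrustworthy.

My recommendation is to run this comparison before drawing the figure, or to use the edge bands if she cannot.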